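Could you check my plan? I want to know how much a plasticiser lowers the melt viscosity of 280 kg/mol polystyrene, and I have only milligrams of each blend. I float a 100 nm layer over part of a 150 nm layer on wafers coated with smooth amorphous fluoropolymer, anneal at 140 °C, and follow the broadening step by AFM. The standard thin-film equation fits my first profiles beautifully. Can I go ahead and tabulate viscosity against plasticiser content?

First, anneal an identical film of each blend on bare silicon beside the coated sample, and take your viscosities from the silicon. On fluoropolymer the melt slides, and sliding fits almost exactly like a lower viscosity.

Slow levelling slips far less than dewetting, but polystyrene above roughly 100 kg/mol still has a slip length b of about 300–350 nm. The scale is set by monomer size times monomers between entanglements, so tens of nanometres suits only short chains. Your base plus half the step is h₀ = 200 nm, giving a speed-up of 1 + 3b/h₀ ≈ 6. Expect your present viscosities to be about six times too low.

Fit each silicon profile with b = 0 to get v, surface tension divided by viscosity. Then fix v and the thicknesses, and fit only b on the coating:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

Check that successive profiles collapse against x/t^(1/4). The plateau value is for neat polystyrene, and plasticiser could shift it, so do not apply one correction to every blend.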